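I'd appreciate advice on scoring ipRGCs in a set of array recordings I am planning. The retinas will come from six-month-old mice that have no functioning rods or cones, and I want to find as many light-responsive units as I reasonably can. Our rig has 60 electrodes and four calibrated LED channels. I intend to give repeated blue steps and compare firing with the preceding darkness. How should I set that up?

Light-evoked ganglion cell spikes normally mix rod, cone and melanopsin signals, which is why people add synaptic blockers. With 10 s steps, that can miss many putative ipRGCs in mouse retinas with working, red-shifted cones. A drug-free comparison of cone-matched spectra can widen coverage there, although results differ between labs and the gain needs checking locally.

Your retinas have no functioning rods or cones. There is no cone response to match, and a reproducible light response already points to melanopsin.

Dark-adapt the tissue, then present ten 10 s steps at 460 nm, spaced 90 s apart, at 15.7 log melanopsin-effective photons/cm²/s. For each sorted unit, find peak firing in a 10 s window moved from light onset to 15 s after offset. Compare it with the 10 s before the step, using a t-test at p < 0.0025. Inspect the rasters too, because degenerate retinas often burst spontaneously.

Silent units could still carry currents too weak to change firing. Go ahead with your blue steps, and report the responders as putative ipRGCs.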